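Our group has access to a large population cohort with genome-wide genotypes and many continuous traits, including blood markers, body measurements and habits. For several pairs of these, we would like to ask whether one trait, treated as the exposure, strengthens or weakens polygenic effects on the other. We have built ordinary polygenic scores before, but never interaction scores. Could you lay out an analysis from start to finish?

The choice that matters most is to multiply the interaction score by the exposure's polygenic score instead of its measured value.

Your exposures are heritable, so modification could run either way. If outcome Y modifies a genetic value g acting on exposure E, then E contains g×Y. An interaction scan for Y picks up g's variants, and the resulting score times E contains roughly g²×Y, which predicts Y by construction. The coefficient itself is biased, so replication and robust standard errors cannot rescue it. An additive score for E does not carry g×Y.

1. Keep unrelated people, divide them about 80:20 into discovery and target sets, and standardize both traits.
2. For every variant dosage Gⱼ in discovery, fit Y ~ aⱼGⱼ + E + bⱼ(Gⱼ×E) + covariates.
3. In the same people, fit E ~ dⱼGⱼ + covariates.
4. In the target set, calculate and standardize S_add = ΣaⱼGⱼ, S_int = ΣbⱼGⱼ and S_E = ΣdⱼGⱼ. If S_E predicts E poorly, this approach will not suit that exposure.
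5. Fit Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×S_E) + covariates + ε, and test β₄ = 0. Measured E and S_int both stay as main effects.
6. Reverse the roles and repeat steps 2 to 5, including both scans.
7. Correct for every pair and both directions.

A signal in just one direction supports it, provided the opposite test had reasonable power. Signals in both may mean mutual modification. Anything found only with measured E remains unresolved, since it could be an artifact or something the score misses. None of these patterns identifies a causal effect.

You will lose power because S_E captures only part of E, and uncommon binary outcomes would be especially difficult. The evidence is mainly from simulation, and the point about robust errors rests on algebra. Check calibration and power by simulating null and one-way interactions on your genotypes, with and without exposure-dependent residual variance, and analyzing each both ways.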